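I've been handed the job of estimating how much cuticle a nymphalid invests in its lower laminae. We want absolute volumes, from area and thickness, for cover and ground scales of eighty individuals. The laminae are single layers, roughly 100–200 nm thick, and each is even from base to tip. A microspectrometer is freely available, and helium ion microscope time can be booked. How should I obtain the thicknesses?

Gradients within a scale could blur the spectra and spoil a volume estimate, but these laminae are even.

The convenient route is indirect, since I'd measure light and let an idealised model turn it into a length. Such a conversion can be highly repeatable and still wrong by a fixed amount. That amount survives averaging, and distorts the smallest values most.

Here, any surplus optical thickness would be booked as cuticle. An extra 20 nm would inflate a 200 nm lamina's volume by a tenth and a 100 nm lamina's by a fifth. I'd overstate the total investment and understate the ratio between thick and thin types.

This can happen with laminae. At an index of 1.56, their measured peaks and troughs can be 40–80 nm redder than sections predict, so fits come out 20–25 nm too thick. No cause has been established, and tilt and metal coating fail to explain it. Experience elsewhere is mixed, which rules out just borrowing that correction.

I'll take underside spectra from all eighty and section a subset spanning the range. At each site, I'll tilt the stage until the visible face switches from upper to lower. I want at least twelve readings across three scales per sample, keeping cover and ground scales apart. I'll fit one thickness offset, check it on withheld specimens, and apply it before multiplying by area.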